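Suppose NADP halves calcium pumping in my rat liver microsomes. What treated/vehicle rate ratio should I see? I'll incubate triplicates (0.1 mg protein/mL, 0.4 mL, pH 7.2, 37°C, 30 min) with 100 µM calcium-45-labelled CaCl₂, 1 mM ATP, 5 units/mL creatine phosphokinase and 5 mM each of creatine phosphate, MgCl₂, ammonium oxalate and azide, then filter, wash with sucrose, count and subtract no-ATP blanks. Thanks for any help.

Let's start with what the filter counts, which is calcium-45 retained in vesicles or stuck outside them. Surface binding and any external calcium oxalate should largely appear in our no-ATP blanks, while azide suppresses mitochondrial uptake. With no pumping we would see roughly blank counts, and with an inactive NADP we would get a ratio of one.

Could the vehicle tubes plateau early and let the treated tubes catch up? We have 40 nmol of calcium and 0.04 mg of protein per tube. At a rough liver rate of 3 to 10 nmol/mg/min, we take up about 4 to 12 nmol in 30 minutes. That leaves at least 70% of the calcium, ample for a pump with high calcium affinity. Creatine phosphate supplies 2 µmol of ATP regeneration, which should cover the turnover of so little protein. Oxalate precipitates calcium inside the vesicles, keeping free luminal calcium low and sustaining uptake. To erase the difference, controls would have to stall by about halfway, which is unlikely under these conditions.

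We should therefore see a blank-subtracted treated/vehicle ratio of about 0.5. Slight curvature could nudge it upward, and a 15-minute point would check that, but the design is sound as it stands.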